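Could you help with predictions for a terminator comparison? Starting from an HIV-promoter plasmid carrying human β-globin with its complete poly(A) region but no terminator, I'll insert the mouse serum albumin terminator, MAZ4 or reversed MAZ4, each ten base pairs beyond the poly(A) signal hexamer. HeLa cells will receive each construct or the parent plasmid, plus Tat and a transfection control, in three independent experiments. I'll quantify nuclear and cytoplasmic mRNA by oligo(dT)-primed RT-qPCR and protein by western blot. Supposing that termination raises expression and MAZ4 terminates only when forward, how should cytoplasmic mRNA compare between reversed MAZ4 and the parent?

If reversed MAZ4 were simply an inert insert, it should behave like the parent, since neither terminates. That prediction requires the insertion to leave 3′ end formation intact.

A mammalian poly(A) site needs more than its AAUAAA hexamer. Cleavage occurs roughly 10 to 30 nucleotides downstream, about 20 in β-globin, and depends on CstF binding a GU-rich or U-rich element shortly beyond that. An insertion ten base pairs after the hexamer therefore falls inside the processing signal. It displaces the normal cleavage site and pushes the downstream element away by the full insert length. A few extra bases might be tolerated, but four MAZ sites add many tens at least, and the C-rich reversed sequence is unlikely to supply a substitute element. Cleavage and polyadenylation should fall substantially, leaving transcripts that are largely retained and degraded in the nucleus. Cryptic sites might rescue some output, but probably not the parent's level.

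The same disruption affects forward MAZ4 and the albumin terminator. Because termination itself depends on a functional poly(A) signal, these constructs could also lose expression, falsely suggesting that terminators are unhelpful.

Reversed MAZ4 should therefore give less cytoplasmic mRNA than the parent, probably markedly less, with protein falling too. The exact reduction cannot be predicted. All inserts should be moved beyond the complete poly(A) region, roughly 100 to 200 base pairs past the cleavage site, with correct ends confirmed by 3′ RACE. In that design, reversed MAZ4 should approximately match the parent.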